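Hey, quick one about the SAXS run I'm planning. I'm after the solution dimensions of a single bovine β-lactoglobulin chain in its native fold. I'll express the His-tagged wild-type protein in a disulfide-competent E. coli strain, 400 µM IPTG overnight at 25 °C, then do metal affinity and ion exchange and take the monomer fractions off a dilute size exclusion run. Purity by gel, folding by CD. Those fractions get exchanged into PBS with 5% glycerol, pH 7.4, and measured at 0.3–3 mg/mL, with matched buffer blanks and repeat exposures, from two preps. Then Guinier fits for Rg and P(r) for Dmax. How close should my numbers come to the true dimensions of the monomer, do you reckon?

On the face of it, you should get very close. With pure, folded protein, matched blanks and checks for radiation damage, SAXS usually gives Rg within a few percent and Dmax within roughly 10%. For one β-lactoglobulin chain, I'd expect an Rg of roughly 1.5 nm and a Dmax around 4.5 nm, plus a little for the tag.

That assumes the monomer fractions stay monomeric, which needs either very slow association or concentrations well below the dissociation constant. Native bovine β-lactoglobulin, however, forms a reversible dimer at neutral pH, and the salt in PBS favours it by screening charge repulsion. Whatever you collect from the dilute column will re-equilibrate well before you measure it.

The dissociation constant is roughly 10 µM, depending on variant and conditions, and your range is about 15–150 µM in chains. That puts roughly 55–85% of the mass in dimers. They also give twice the forward scattering per unit mass, so they would dominate even your lowest concentration. Neither the tag nor 5% glycerol is likely to prevent this. Your gel and CD could look perfect, and both preps would agree.

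To get the monomer, you could measure at around pH 2.5–3 in low salt, where it keeps an essentially native fold. Check that by CD and extrapolate to zero concentration to remove the effect of repulsion. If pH 7.4 is essential, use a dimer-interface mutant, or extend the series downwards and fit it globally as a monomer–dimer mixture. Either way, check the mass from I(0) against the roughly 19–20 kDa expected for one tagged chain.

As planned, you would mostly be measuring the dimer, with an Rg of roughly 1.9–2.2 nm that rises with concentration and a Dmax near 6.5–7 nm, overshooting the monomer by something like 30–50%.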